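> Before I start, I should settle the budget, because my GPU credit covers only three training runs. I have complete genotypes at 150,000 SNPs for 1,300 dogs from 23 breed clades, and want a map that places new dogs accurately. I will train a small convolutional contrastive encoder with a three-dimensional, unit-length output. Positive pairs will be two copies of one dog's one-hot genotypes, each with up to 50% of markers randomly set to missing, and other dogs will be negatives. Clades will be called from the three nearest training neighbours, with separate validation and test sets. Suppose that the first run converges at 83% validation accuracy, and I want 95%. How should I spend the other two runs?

Let's see what could be costing those twelve points. A unit-length output in three dimensions is only the surface of a sphere, which sounds cramped, but 23 clusters fit there comfortably, and widening it would sacrifice your map. Longer training is unpromising because the run converged. You also train on masked dogs and evaluate complete ones, though if the masking rate varies from zero to 50%, nearly complete inputs are already familiar.

So what separates a positive pair from a negative one? You intend it to be ancestry. But two masked copies of one dog never disagree at a marker they both retain, and even at the heaviest masking they share about 37,500 markers. Two dogs from the same clade disagree at many thousands. The encoder can therefore succeed with any individual fingerprint that survives missing data, and nothing teaches it that a dog with somewhat different genotypes belongs nearby. Yet that is exactly what placing a new dog requires. Ancestry is a useful part of a fingerprint, which could explain getting as far as 83%.

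Would heavier masking help? It makes the task harder, but the surviving genotypes still agree perfectly. Changing the temperature alters how strongly neighbours repel while leaving the same gap. Altering genotype values attacks it directly, because single markers become unreliable and patterns spread across many markers become more valuable. Pairing different dogs from one clade would also supply disagreements, although the map would then reflect your labels and might hide structure within clades, so I'd hold that in reserve.

I'm fairly confident that the pairs are the right thing to change, and much less sure that 95% is reachable. Spend run two on the same setup with random genotype changes added independently to each copy, shifting calls by one allele at a rate drawn between zero and, as a starting guess, 30%. If that closes most of the gap, use run three to adjust the rate. Otherwise, use it for same-clade positives, removing clade mates from the negatives.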